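Strand displacement probes detect DNA by letting it push another strand off a partner. When that partner is the synthetic analogue PNA, all-DNA rules overestimate speed tenfold or more, probably in part because stronger pairs must break. A working probe can therefore look faulty. Benchmarks carry the behaviour of the system that set them.

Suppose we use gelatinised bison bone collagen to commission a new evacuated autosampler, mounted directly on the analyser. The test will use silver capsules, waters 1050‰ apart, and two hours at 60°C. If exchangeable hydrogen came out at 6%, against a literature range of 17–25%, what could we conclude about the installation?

This benchmark also belongs to another system. Like the all-DNA rate, it sets expectations too high, since it derives mostly from offline equilibration, where re-adsorbed vapour may add apparent exchange. We could end up dismantling a sound instrument.

About 6% is normal for collagen under these online conditions, and does not indicate a fault. Agreement between laboratories is incomplete, so establish our own baseline:

1. Run several collagen pairs with open keratin standards, caffeine and sealed reference waters.
2. Flush at 200 mL/min for at least 20 minutes, evacuate, equilibrate, and analyse without air exposure.
3. Calculate each fraction, provisionally expecting 5–10% and separations typically near 60–65‰.
4. Check vapour delivery if fractions approach zero, and moisture or contamination if they are well above 11%.
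5. Accept the installation on its standards, aiming for about 2.5‰ precision.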